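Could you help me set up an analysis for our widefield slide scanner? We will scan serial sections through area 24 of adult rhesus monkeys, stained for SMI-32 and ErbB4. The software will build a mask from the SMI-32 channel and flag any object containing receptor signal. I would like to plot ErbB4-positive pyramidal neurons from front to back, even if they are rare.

An SMI-32 mask is normally treated as a pyramidal mask, but in rhesus area 24 it also takes in dendrites of some large multipolar cells that express ErbB4. If hits are rare, those cells could account for much of your plot. They are likely to be interneurons, though unusual excitatory cells, or ones sectioned at an angle, have not been excluded.

Use the scanner to find candidates and save their coordinates. Revisit them on a confocal microscope, tracing each dendrite to see whether it belongs to a pyramidal soma with one dominant apical trunk. Give detached fragments no cell type.

Reserve intervening sections for ErbB4 with neurogranin, an independent principal-cell marker. Neurogranin misses some principal neurons, and the pairing with mouse mAb-77 stains ErbB4 more faintly than the one with rabbit mAb-10, so check that the large cells still show up.

List hits that fail both tests as multipolar neurons and those with conflicting evidence as unresolved. Plot as pyramidal only those backed by both shape and neurogranin.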